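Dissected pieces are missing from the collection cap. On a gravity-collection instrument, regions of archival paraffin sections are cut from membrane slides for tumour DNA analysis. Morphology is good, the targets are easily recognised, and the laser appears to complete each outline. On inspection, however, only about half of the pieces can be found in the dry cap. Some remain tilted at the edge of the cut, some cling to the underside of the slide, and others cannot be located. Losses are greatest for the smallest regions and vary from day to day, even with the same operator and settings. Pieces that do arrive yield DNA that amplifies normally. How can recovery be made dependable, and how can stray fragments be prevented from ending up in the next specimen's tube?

Static is the likeliest cause, given the daily variation and loss of small pieces. Tilted pieces may also have uncut bridges: if another laser pulse frees them, refocus and slow the cut.

1. Put 20 to 40 µl of digestion buffer in the cap, or use adhesive caps. Centre it close beneath the slide.
2. Run an ioniser by the stage, block draughts, and keep humidity around 40 to 50%.
3. Enlarge tiny outlines where tumour purity allows.
4. Count pieces in the cap, close it and spin down. Try twenty practice cuts first.
5. Between specimens, change gloves and clean the holders with DNA remover, then water and ethanol. Never retrieve strays.
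6. Cut blank membrane into a fresh cap before each specimen and amplify it to check for carryover.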